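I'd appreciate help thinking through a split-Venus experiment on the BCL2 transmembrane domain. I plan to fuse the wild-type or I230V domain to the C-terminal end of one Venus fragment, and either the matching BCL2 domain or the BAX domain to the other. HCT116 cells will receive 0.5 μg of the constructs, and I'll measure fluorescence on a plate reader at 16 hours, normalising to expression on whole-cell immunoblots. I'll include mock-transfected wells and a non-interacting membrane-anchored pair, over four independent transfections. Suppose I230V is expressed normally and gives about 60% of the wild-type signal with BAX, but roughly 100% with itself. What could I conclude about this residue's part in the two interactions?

Let's draw the two comparisons: mutant against wild type with BAX, and mutant against wild type with itself. Within each, the Venus fragments, linkers and cells are the same, and the blots cover abundance. What else might fail to cancel?

We might first worry about location, since a whole-cell blot counts protein wherever it sits. The BCL2 anchor reaches both the endoplasmic reticulum and mitochondria, while the BAX anchor favours mitochondria. A redirected mutant could meet BAX less often yet still meet itself, so normal self-association doesn't control for this. But we would need to lose roughly 40% of the pool accessible to BAX. Isoleucine to valine removes one methylene and leaves the length and flanking charges intact, and slightly lower hydrophobicity would, if anything, tend to favour mitochondria. A shift that large in the required direction is unlikely, though imaging would check it.

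Next, could the self-pair be at a ceiling? Venus assembly is essentially irreversible, so it can compress affinity differences, and not necessarily equally for the two pairs. That could conceal a modest self-association defect. However, the self-pair carries the substitution in both helices, giving it two chances to show an effect, and nothing here indicates saturation. We should simply avoid treating the percentages as affinities, and judge both against the non-interacting pair.

So we can conclude that I230V selectively reduces association with the BAX transmembrane domain in this assay, with no detectable effect on BCL2 self-association. That fits the two interactions having different packing requirements at position 230, with the BAX pairing sensitive to even a small side-chain change. It doesn't prove that I230 touches BAX directly, or that it lies outside the homodimer interface, since valine may be an adequate replacement there. Effects on the full-length proteins and apoptosis would need their own test.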